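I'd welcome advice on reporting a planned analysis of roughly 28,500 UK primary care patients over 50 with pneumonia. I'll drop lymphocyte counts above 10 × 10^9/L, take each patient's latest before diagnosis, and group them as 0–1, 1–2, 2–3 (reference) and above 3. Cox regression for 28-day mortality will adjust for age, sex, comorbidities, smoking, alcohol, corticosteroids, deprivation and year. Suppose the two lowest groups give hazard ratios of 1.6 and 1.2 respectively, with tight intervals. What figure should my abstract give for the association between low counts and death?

Let's start with whether the boundaries could have produced these numbers. Cutting a continuous count into bands averages the risk within each band, so moving a boundary will change a hazard ratio somewhat. To manufacture an association, though, we would generally need to try several cuts and keep the best, or rely on a sparse, unstable group. Here we have fixed the cuts beforehand, the intervals are tight, and 1 × 10^9/L is a conventional threshold for lymphopenia. We also see an orderly progression from 1.0 to 1.2 to 1.6 as counts fall. A spline would show the shape in more detail, but is unlikely to remove that gradient.

Next, what do we mean by low? Most counts between 1 and 2 are clinically normal, and that band will probably be much larger than the lowest. If we pooled the two, we would get a figure nearer 1.2 that mostly described people without lymphopenia. The lowest band is the one that answers our question, provided we name its comparator.

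So we give 1.6 as the main figure, with 1.2 alongside to show the gradient. We could write: "Compared with a latest pre-diagnosis lymphocyte count of 2–3 × 10^9/L, a count below 1 × 10^9/L was associated with higher 28-day mortality (adjusted hazard ratio 1.6), with a smaller increase at 1–2 × 10^9/L (1.2)." We then add the 95% confidence interval to each.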